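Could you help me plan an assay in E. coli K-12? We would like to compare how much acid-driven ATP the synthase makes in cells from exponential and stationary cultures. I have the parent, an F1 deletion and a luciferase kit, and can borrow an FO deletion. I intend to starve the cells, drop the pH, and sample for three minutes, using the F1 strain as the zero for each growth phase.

Using the F1 strain as zero is the customary approach, but it assumes that the mutant makes ATP normally by every other route. A flat acid trace can't tell you that.

In starved Zymomonas mobilis ZM4, the F1 deletion shows no rise after acid, yet it also shows only a weak fold rise after glucose, which provides ATP through glycolysis alone. The FO deletion has a fold rise on glucose like wild type's and still responds clearly to acid. That pattern isn't established for E. coli, so examine your own strains this way.

1. Borrow the FO deletion and run all three strains at both growth phases. You will then see whether your interpretation depends on which part of the enzyme is missing.

2. Starve them identically. Conditions that work for ZM4 are three hours at 30 °C in 100 mM potassium phosphate, pH 6.9, with 2 mM magnesium sulfate. Try those, and check that your parent strain responds to the pulses.

3. Split every starved suspension, giving acid to one part and 5 mM glucose to the other. This is the most important addition to your design, and each growth phase needs its own set.

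4. Measure ATP before and after the additions, and convert it to absolute amounts per biomass. With fold changes alone, a mutant that retains more ATP through starvation can look like one that makes it poorly.

5. Compare each mutant's glucose response with that of the parent from the same phase. If it increases less and reaches a lower level, treat it as an impaired blank. Matching the parent does not prove that it is a valid blank for acid.

6. Display the acid traces side by side with neither deletion subtracted. Compare the growth phases by the parent's total ATP response, and describe any rise lost without F1 as consistent with synthase activity, with no numerical share attached.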